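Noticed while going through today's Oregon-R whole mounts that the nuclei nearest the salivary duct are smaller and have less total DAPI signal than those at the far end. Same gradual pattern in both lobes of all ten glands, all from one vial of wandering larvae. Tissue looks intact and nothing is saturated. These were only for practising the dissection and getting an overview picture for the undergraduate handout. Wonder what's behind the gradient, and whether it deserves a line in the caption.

This looks like the normal ploidy gradient of the salivary gland. Cells near the duct go through fewer endocycles than distal ones, which reach roughly 1024C, so their nuclei are smaller and hold less DNA. The same gradual pattern in both lobes of all ten intact glands fits that well, so I have nothing to troubleshoot.

It deserves a line, since students will notice it and it illustrates endoreplication nicely. I'll label the duct, add a scale bar and write: "Salivary glands from a wandering Oregon-R larva, with DNA stained by DAPI. The cells copy their DNA repeatedly without dividing, forming polytene chromosomes. Nuclei farther from the duct are larger because they have generally completed more rounds of replication."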